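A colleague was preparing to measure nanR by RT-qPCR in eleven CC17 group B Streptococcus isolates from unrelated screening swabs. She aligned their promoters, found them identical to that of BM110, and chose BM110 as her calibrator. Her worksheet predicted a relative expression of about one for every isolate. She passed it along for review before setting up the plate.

The prediction should be that about ten isolates exceed BM110, since 11 × 0.91 is roughly ten. Around 91% of CC17 isolates possess SagCOH1II, a restriction-modification system that elevates nanR through methylation, which an alignment cannot show. Its absence makes BM110 both easy to transform and as low in nanR as a deletion mutant. The calibrator itself is the outlier.

She should screen for intact system genes, predict high expression for carriers and BM110-like expression for the rest, and add a carrier control. Titrating cDNA from both controls will establish suitable dilutions.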